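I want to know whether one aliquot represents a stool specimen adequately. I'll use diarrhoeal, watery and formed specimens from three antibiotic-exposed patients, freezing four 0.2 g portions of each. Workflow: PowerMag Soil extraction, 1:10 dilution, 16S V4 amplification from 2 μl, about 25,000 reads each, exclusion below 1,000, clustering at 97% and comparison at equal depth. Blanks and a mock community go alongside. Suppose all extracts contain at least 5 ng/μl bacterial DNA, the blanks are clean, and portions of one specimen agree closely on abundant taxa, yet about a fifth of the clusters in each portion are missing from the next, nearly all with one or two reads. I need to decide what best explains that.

Let's follow the numbers down the workflow and find the narrowest sampling step. Watery stool after antibiotics could leave so little template that taxa drop out before PCR starts. But at 5 ng/μl, diluted tenfold, our 2 μl carries at least 1 ng of bacterial DNA. That is roughly 200,000 genomes, or around a million 16S copies. We then take only 25,000 reads, so one read corresponds to roughly 40 input copies. Sequencing is much the tighter bottleneck, and this input, with clean blanks, also makes reagent contamination an unlikely explanation.

Now we imagine perfectly identical portions. A cluster expected to give one read, at 0.004% abundance, is missed about 37% of the time, and one expected to give two is missed about 14% of the time. At ten expected reads it is almost never missed. If a third to a half of our clusters lie in the sparse tail, many averaging less than one read, losing a fifth between portions is unsurprising. Equalising depth doesn't remove this effect. Sporadic sequence errors and chimeras will add some one-off clusters, and the mock community gives us a rough measure of those.

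Could the stool itself be patchy? It could, especially the formed specimen, but substantial patchiness should also shift abundant taxa or make well-counted clusters disappear, and we see neither. If a portion has, say, 200 clusters, the 40 missing ones hold only about 40 to 80 reads, or roughly 0.2 to 0.3% of the total.

So our best explanation is random read sampling at the detection limit, with some contribution from error clusters. Repeatedly sequencing one extract should give much the same turnover. One 0.2 g aliquot adequately represents the abundant taxa and overall composition of these specimens, while the presence or absence of clusters with one or two reads shouldn't be interpreted.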